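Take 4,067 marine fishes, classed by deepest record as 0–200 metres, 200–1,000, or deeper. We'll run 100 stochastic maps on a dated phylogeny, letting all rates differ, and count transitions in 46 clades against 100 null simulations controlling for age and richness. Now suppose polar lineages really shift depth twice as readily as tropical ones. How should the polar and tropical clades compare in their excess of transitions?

I'll begin with what the null represents. Rates fitted across the whole tree blend fast and slow lineages, and simulating on that tree gives each clade an expectation suited to its age and richness. Letting all rates differ distinguishes directions of change between zones, so it doesn't absorb a latitude effect.

Could the cutoffs mislead me? Sister species recorded at 190 and 210 metres register a transition, while a move from 300 to 900 goes unseen. But the same boundaries apply everywhere, and they roughly mark real changes in light and habitat. To erase a twofold difference, tropical shifts would have to register about twice as readily as polar ones. Nothing given suggests that, so I'd expect mostly added noise.

The maps also use the shared rates, which pulls poorly constrained branches towards the average. That shrinks the contrast, but reversing it is implausible, and erasing it would require depth states to be nearly randomised among relatives.

I expect polar clades to show the greater excess, generally above their null expectations, with tropical clades near or below theirs. The contrast in observed-to-expected ratios will probably be somewhat less than twofold, and small clades will overlap.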